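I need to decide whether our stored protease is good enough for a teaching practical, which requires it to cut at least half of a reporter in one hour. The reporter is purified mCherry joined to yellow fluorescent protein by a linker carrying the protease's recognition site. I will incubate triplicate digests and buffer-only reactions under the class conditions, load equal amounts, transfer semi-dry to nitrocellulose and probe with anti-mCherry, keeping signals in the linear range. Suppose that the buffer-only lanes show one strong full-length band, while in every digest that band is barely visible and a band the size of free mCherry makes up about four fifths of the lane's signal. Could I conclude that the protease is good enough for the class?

Four fifths of the signal in the product band suggests about 80% cleavage, against a requirement of 50%. The intact fusion is roughly 55 kDa and free mCherry roughly 27 kDa, and each carries one copy of the antibody's target, so signal should approximately follow the number of molecules.

Semi-dry transfer can favour the smaller protein and inflate its share. For a half-cut sample to appear 80% cut, however, the product would have to be detected four times as efficiently as the fusion. Even that would not explain the other observation. With equal loading, a half-cut digest would retain a full-length band half as strong as the buffer-only band, because the same protein transfers alike in both lanes. A barely visible band, measured in the linear range, implies a much greater loss. Loading errors of 10–20% could not bridge that gap in all three replicates.

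Cleavage unrelated to the enzyme is another possibility. The mCherry backbone can break at its chromophore during heating, and linkers can be nicked during storage. The buffer-only reactions undergo the same incubation and handling, though, and show one strong intact band, so neither process accounts for the change.

General degradation by the protease preparation could also remove the full-length band, but the accumulation of a dominant product of the expected size points to cutting in the linker. Even if the remaining fifth of the signal were entirely unwanted fragments, the intended product would still be well above half. The triplicates also use the class conditions, so no extrapolation across temperature, concentration or time is needed.

Yes, that result would show with high confidence that the stored protease is good enough. The loss of substrate and the appearance of product agree, and both clear the threshold by a comfortable margin. Go ahead with the test as planned and, if the blot looks as described, use the enzyme for the practical.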